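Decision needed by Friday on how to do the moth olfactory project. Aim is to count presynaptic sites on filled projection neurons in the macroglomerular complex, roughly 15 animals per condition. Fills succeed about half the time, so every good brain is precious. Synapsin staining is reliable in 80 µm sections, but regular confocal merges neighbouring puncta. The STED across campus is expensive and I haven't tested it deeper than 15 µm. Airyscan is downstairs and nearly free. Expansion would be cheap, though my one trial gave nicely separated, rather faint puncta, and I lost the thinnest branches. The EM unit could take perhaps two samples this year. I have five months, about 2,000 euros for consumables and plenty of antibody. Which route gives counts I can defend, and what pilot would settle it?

I'd use expansion, since separation already works and brightness is fixable. Prestain, anchor, gel and digest overnight in proteinase K. Then wash in PBS and repeat the synapsin primary and secondary, two days each, before expanding, since digestion can leave material for fresh antibody to bind. Use a fixable biotin-containing fill and add streptavidin last to help recover thin branches.

Spend three weeks piloting, first on failed fills, then on two good ones. The gain in moth is uncertain, so include once-stained and no-primary gels. Image identical branches by Airyscan and, within the top 15 µm, one STED session, before expanding. Proceed if branches survive, blinded counts agree within about 15%, and density holds with depth.

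If puncta stay faint, denature in SDS instead (start with 95 °C for an hour), then stain. If branches still vanish, use STED on thinner sections, or Airyscan for relative comparisons only.

Report puncta per corrected branch length, with animals as replicates. Synapsin marks vesicle clusters, so save EM for checking their correspondence to active zones.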